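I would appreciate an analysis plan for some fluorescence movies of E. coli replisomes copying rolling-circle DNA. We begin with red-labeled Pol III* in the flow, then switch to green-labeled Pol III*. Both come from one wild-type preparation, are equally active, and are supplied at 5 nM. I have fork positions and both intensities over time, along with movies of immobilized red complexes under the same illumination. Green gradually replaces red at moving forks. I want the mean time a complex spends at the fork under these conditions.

A standard residence-time analysis, corrected for bleaching, will give you that number.

Polymerase challenges become misleading when someone adds inactive enzyme to washed forks and infers exchange from run length. The added protein may bind and stabilize the helicase, so the challenge alters the very stability used as its baseline. You supply equally active enzyme at 5 nM before and after the switch. Whatever support it gives the helicase stays constant, and you observe turnover directly. You need no inactive-enzyme series or helicase-only control.

1. Set time zero to the point when the solution has changed, judged from background fluorescence. Check that this changeover is fast compared with the loss of red signal.
2. Select forks that are moving at time zero. Subtract local background and correct for leakage between the color channels.
3. Divide the red intensity by that of a single complex to count the red complexes at each fork. Record when each disappears.
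4. Treat complexes still present when the DNA breaks or the movie ends as censored observations. Discarding them would make the lifetime too short.
5. Estimate k_obs as the number of red losses divided by the total observed time of all red complexes, including censored ones. Check that exp(−k_obs·t) describes the survival curve. If it clearly does not, fit separate populations.
6. Obtain k_bleach from the immobilized complexes using the same definition of disappearance. Calculate the residence time as τ = 1/(k_obs − k_bleach). This correction is the likeliest source of serious error. If the rates are close, image less often and check that τ holds steady.
7. Confirm that green rises as red falls while the total number of complexes stays roughly level. Bootstrap over forks for a confidence interval.

Report τ as the mean residence time at 5 nM free Pol III*, since it can differ at other concentrations.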